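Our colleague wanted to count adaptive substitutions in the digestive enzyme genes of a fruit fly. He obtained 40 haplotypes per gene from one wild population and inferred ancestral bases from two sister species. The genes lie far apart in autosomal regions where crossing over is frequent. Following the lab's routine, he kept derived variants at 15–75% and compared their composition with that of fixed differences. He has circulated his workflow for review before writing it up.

The customary McDonald–Kreitman calculation treats mid-frequency polymorphisms as a stand-in for all non-adaptive fixations, and that can fail when sequences do not recombine. There, a strong sweep carries weakly harmful mutations along to fixation. The trace of this lies mostly above 75%, so trimming those variants tends to make the adaptive count too large. For such data, one would distinguish hitchhiking from clonal interference and background selection before settling on a window.

These genes, though, are widely separated and sit in regions of frequent crossing over. They do not travel as one block, and recombination lets beneficial alleles shed harmful companions. The complete linkage behind the problem is missing, so his routine window stands. The workflow should run as follows.

1. Label each change as non-synonymous or synonymous, and use the sister species to identify the derived allele. Apply the same quality filters to fixed and variable sites.
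2. Count the fixed derived changes, calling the non-synonymous total kA and the synonymous total kS.
3. Keep polymorphisms found in 6 to 30 of the 40 haplotypes. The lower limit removes many harmful variants that will never fix, while the upper limit removes some beneficial ones on their way to fixation.
4. Count the retained non-synonymous variants, PA, and synonymous variants, PS.
5. Calculate a = kA − kS × PA/(PS + 1). The subtracted term is the number of amino acid substitutions expected without adaptation.
6. Report the estimate with the window and all four counts. An error of 0.05 in the polymorphism ratio moves the answer by 0.05 × kS, so readers need to see how many variants support it.

This matches what he has done. He has no linkage-based reason to restore the variants above 75%, and he can go ahead with the write-up.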